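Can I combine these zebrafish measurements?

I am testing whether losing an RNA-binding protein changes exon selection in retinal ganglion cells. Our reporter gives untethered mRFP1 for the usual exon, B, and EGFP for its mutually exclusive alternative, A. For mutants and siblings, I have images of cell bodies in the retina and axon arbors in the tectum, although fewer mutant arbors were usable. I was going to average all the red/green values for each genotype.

Keep retina and tectum apart. An untethered reporter can read differently at the two ends of a neuron, with larval fly motor terminals tending to favor the major exon more than their somata. If your cells do likewise, having fewer mutant arbors would lower the pooled mutant ratio without any splicing change. The fly evidence involves just one gene, so you need a check in fish.

Make the reciprocal reporter, with EGFP marking B, and use the same microscope settings. For each genotype and site, take the geometric mean of the original red/green and the reciprocal green/red. This gives reporter B:A corrected for unequal detection. Compare genotypes within the retina, then within the tectum.

To test for a location effect, calculate log2[(arbor B/A)/(cell body B/A)] per fish and use a two-sided test. An effect that follows the exon has the same sign with both reporters, while one that follows color flips. Sparse labeling and alternative background estimates help expose errors common to both. Confirm any genotype effect on native proportions with endogenous RNA.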